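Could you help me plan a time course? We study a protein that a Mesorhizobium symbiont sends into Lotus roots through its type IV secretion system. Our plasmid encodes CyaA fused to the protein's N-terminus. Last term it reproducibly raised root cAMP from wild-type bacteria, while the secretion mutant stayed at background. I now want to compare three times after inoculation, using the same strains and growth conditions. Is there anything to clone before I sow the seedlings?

Keep your existing construct and go straight to the time course.

Extra cloning matters when a protein is untested or has been negative with CyaA at just one end. Although type IV signals are usually C-terminal, some substrates travel efficiently only with the reporter at that end, and neither good expression nor a relative's behaviour predicts the preference. Those proteins need both fusions. Yours has already given a reproducible, secretion-dependent signal in this host, so its orientation is validated.

1. At each time, harvest replicate roots inoculated with wild type or the secretion mutant, each carrying your plasmid.
2. Include uninoculated roots and bacteria expressing CyaA alone to establish background at every harvest.
3. Include last term's successful sampling time as your positive control.
4. Confirm fusion expression in both strains, and normalise cAMP consistently, for example to total root protein.
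5. Score delivery wherever wild type reproducibly exceeds background and the mutant shows a clear drop.

If a harvest stays at background while the controls work, report that translocation was not detected at that time.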